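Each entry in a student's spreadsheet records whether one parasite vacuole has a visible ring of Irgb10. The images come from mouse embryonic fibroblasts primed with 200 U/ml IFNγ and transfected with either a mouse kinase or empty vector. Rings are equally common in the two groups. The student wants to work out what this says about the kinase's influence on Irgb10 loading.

Suppose priming makes N molecules and the kinase can block only B. The share removed, B/N, shrinks as priming raises N. This model is unproven, but it shows how strong induction could bury inhibition. Ring counting discards further information, because a half-strength ring is still a ring.

Therefore, make N small and measure amounts. Titrate IFNγ down to the lowest dose giving reliable control loading, perhaps 0.3 U/ml. Select vacuoles by phase contrast and compare background-subtracted intensities at equal, unsaturated exposure. Accept a negative only if they agree there and further up the rising curve.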